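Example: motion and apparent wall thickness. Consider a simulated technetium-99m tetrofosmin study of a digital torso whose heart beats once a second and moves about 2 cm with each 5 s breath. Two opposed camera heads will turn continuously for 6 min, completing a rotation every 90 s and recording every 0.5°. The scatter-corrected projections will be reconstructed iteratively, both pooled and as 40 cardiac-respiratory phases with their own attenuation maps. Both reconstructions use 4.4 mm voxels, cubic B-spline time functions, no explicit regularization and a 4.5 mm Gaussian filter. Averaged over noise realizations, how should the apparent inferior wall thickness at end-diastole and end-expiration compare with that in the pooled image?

A pooled reconstruction places activity wherever the heart has been during the scan. The inferior wall lies roughly across the head-to-foot direction of breathing, so the 2 cm excursion smears it through its thickness, and contraction adds further blur. Reconstructing by phase removes most of that motion, leaving the true wall broadened by the collimator, voxels and filter.

The price is that each phase receives only part of the data, so we should ask whether too few angles remain. The heads turn at 4° per second, and a given combination of cardiac and respiratory phase recurs every 5 s, or every 20°. Because a rotation takes exactly 18 breaths, later rotations repeat those angles, and the opposed head duplicates them. Unless information is shared between phases, each has only about nine distinct viewing directions. Some streaking is therefore likely, and averaging noise realizations will not remove it.

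Could that cancel the gain in apparent thickness? It would have to broaden the wall about as much as 2 cm of motion does. However, sparse angles mainly degrade detail within transaxial slices, whereas inferior wall thickness runs largely along the rotation axis, which every projection samples directly. Also, for a ventricle roughly 8 cm across at a resolution of 12 to 15 mm, about ten directions are enough to capture its main shape. Iterative reconstruction should thus recover the wall profile reasonably well, even with an uneven background.

The inferior wall should appear clearly thinner at end-diastole and end-expiration than in the pooled image. As a rough estimate, a 10 mm wall might measure about 15 mm in the phase-resolved image and 20 to 25 mm when pooled. The phase-resolved value will be closer to the truth, with the remaining overestimate set mainly by spatial resolution.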